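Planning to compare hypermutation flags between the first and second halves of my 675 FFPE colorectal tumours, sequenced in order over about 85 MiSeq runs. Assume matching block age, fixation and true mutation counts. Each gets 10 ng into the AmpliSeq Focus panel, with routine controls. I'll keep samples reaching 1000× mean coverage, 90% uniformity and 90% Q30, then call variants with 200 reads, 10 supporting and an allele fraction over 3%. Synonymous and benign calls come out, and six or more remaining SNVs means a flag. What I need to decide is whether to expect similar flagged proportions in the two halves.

Let's start with what a flag physically responds to: six or more sites where over 3% of reads carry a changed base. The panel covers only about 30 kb, so even 100 mutations per megabase gives roughly three variants plus selected drivers. We should therefore ask what else could supply six, and whether it would differ between halves.

Poor sequencing is one candidate, especially as the halves follow run order. But Q30 means one error per thousand bases, while a call at 1000× needs more than 30 reads agreeing on the same wrong base. Even at 200 reads we need ten. Random errors will hardly ever manage that, and the quality filters remove the bad runs. Recurrent errors at awkward sites should appear in both halves. We would need a sustained shift adding several calls per sample while passing the filters and controls, which is unlikely with an unchanged workflow.

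Formalin damage is a stronger candidate. Our 10 ng holds about 3,000 genome copies, of which only a small fraction may amplify. With a few dozen usable templates, one or two deaminated cytosines can exceed 3%, and the sequencer will read them with excellent quality. So if we had no hypermutated tumours at all, we could still see flags, dominated by low-fraction C>T and G>A calls. To separate the halves, though, that damage must differ between them, and we have matched block age and fixation and fixed the input.

So we should expect similar flagged proportions. With about 337 tumours per half and an illustrative 10% flag rate, chance alone allows gaps of up to roughly four or five percentage points. That agreement would not show that the flagged tumours are truly hypermutated, since both halves would carry a similar share of artefacts.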